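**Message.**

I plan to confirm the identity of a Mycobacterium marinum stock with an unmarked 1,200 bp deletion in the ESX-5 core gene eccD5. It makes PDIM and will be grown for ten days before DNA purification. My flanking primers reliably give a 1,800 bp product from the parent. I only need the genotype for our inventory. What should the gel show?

**Reply.** GC-rich DNA often troubles PCR, but your primers already amplify the longer parental product.

You are propagating cells that lack an essential function, which favours any that have compensated for it. ESX-5 mutants can consequently have leaky outer membranes despite making PDIM, and yours may well be one. That confounds growth and uptake studies, where parent, mutant and complemented strain need comparing for ampicillin sensitivity.

To mislead you, however, the leak would have to influence your readout. You are measuring the distance between two primer sites in purified DNA, which permeability cannot change.

Run the usual PCR with parental DNA and a no-template control. Expect a 600 bp band from the mutant and 1,800 bp from the parent, and record the deletion as confirmed if you see them.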